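How much of a specimen survives its preparation? Detergent lets antibodies into cysts of the parasite Toxoplasma, but continuous exposure can also extract a protein from the rims of older cysts. The protein then seems to migrate inward with age.

Ribosomes offer a second example. Biochemists split them with EDTA, which captures magnesium, but this also loosens their RNA and releases certain proteins. Real components consequently appear unattached. Each procedure breaks more associations than intended, and the damage passes for biology.

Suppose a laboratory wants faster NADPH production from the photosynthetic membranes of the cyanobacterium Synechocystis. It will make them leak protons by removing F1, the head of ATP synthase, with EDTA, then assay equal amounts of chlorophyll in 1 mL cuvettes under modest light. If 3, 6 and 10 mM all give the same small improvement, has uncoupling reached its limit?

Here too, a reagent aimed at one attachment can undo others. The counterparts of those missing proteins are phycobilisomes, light-collecting antennae on the membrane surface. EDTA releases them together with F1, so the membranes face less proton backpressure but catch less light. The gain sticks near 35%, and the apparent limit is an artefact.

Gentler treatment risks leaving F1 behind, so strip thoroughly at 10 mM, wash into magnesium buffer, and return the antennae. Incubate stripped and control membranes with purified phycobilisomes, about 18 µg phycocyanin per 5 µg chlorophyll, for 20 minutes in darkness, and pellet before assaying. Stripping should now roughly double production, matching the chemical uncoupler FCCP.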